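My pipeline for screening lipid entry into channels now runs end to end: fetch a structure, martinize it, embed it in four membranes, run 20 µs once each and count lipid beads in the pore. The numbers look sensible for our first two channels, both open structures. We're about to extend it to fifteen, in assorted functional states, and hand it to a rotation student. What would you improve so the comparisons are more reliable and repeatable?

I'd add independent replicas first. Lipid entry can be rare and slow to reverse, so one 20 µs run may reflect a single lucky event. Use at least three per condition, each with a freshly built membrane. If cost matters, start with three 10 µs runs in two membranes and extend where they disagree.

Next, test the protein restraints, because two open structures say little about narrower states. An elastic network can tie lateral portals shut, so keep it within subunits, inspect bonds near the entrances, and use the same settings throughout, typically 700 kJ/mol/nm² with a 0.9 nm cutoff. Before scaling up, run an open and closed pair of one channel, plus a channel with well-supported pore lipids and one expected to have none. Repeat the pair with softer restraints and a few hundred nanoseconds of atomistic simulation. If the ranking changes, treat it as model dependent.

With an elastic network, a pore that dewets atomistically can stay wet in Martini, which may suppress lipid entry and change whether membrane composition matters. For closed, hydrophobic pores that stay wet, add a dry condition in each membrane: remove the cavity water and keep it out with a repulsive flat-bottomed restraint on water only. Report wet and dry results separately, using atomistic hydration to judge which is relevant.

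Make the count comparable across structures. Define the pore from aligned lining residues, separate headgroups from tails and the central cavity from fenestrations, and count water and distinct lipids as well as lipid beads. Report the fraction of time occupied and the numbers of entries and exits, with uncertainty across replicas. Separate entry and exit boundaries stop flickering from inflating those numbers. When nothing enters, start a run with a lipid inside to help distinguish slow access from unfavourable binding.

Keep a manual checkpoint after fetching each structure, covering the biological assembly, missing loops, mutations, ligands, protonation, orientation and evidence for its assigned state. Automatically flag lipids placed in the pore during building, unexpectedly wet or dry pores and drift in pore radius.

For the handover, use one version-controlled configuration file per system, pin software and force field versions, record seeds, and generate a standard quality report. Have the student reproduce one of your channels from the README alone, which will quickly expose any undocumented steps.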